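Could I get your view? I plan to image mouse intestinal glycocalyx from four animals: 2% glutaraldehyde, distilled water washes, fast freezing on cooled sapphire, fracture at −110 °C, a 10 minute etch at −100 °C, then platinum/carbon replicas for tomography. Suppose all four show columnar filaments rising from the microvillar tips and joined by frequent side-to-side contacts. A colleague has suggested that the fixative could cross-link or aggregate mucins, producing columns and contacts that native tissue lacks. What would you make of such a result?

Your colleague's suggestion depends on what glutaraldehyde can react with. It mainly links protein amines, especially lysines, that already lie close together. The long domains of membrane mucins are generally lysine-poor and sheathed in sugars whose amino groups are mostly acetylated. They are also stiff, extended and anchored at one end, so upright filaments are what you would expect natively. To manufacture regular columns, fixation would have to reorganise this whole layer, which seems unlikely. It could more plausibly stabilise fleeting contacts or trap some secreted mucus, but trapped mucus should form irregular patches, with no consistent origin at the tips.

I would also consider freezing and replication. Growing ice can push filaments together, deep etching can let them sag, and a few nanometres of metal can bridge a narrow gap. Creating the whole network this way would require substantial ice damage or collapse, which should show as coarse cells bounded by compressed material, or as a flattened layer. Use well-frozen regions near the cooled surface, where the filaments remain upright and evenly spaced. Tomography will then distinguish close approaches from mere overlaps in projection.

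I would take the result as good evidence that the glycocalyx is a network of columnar filaments rising from the microvillar tips and frequently meeting side to side. Fixation is unlikely to have created that architecture. The exact contact frequency describes the fixed, washed preparation, and touching does not establish a stable molecular bond. If you want to claim either for living tissue, add an unfixed, rapidly frozen comparison.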